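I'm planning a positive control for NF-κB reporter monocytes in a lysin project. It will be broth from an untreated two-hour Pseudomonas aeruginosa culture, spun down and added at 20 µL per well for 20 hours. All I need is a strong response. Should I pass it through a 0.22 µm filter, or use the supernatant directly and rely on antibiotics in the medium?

Best answer: It's sensible to hesitate over a step that takes material out, since activity attached to large particles leaves with them. Supernatant from lysin-killed bacteria can lose its entire signal on a filter, possibly because the enzyme clumps the inflammatory components together.

That problem belongs to lysin-treated material, however, and your culture never receives any lysin. Untreated broth contains plenty of filterable stimulants and activates these reporters strongly after filtration. It also contains live bacteria, which spinning won't completely remove and which can kill monocytes. So spin, filter at 0.22 µm as usual, and add your 20 µL to 180 µL of cells.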